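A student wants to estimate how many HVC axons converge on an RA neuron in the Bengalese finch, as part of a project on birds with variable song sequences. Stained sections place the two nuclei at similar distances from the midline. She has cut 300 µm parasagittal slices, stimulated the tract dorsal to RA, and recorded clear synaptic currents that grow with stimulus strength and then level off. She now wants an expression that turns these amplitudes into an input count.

Start with what produces the plateau. Suppose a neuron has N inputs of mean size q, and a fraction f remain continuous between electrode and cell. With linear summation,

I_max = f × N × q.

Dividing by q therefore gives fN. A clean plateau shows only that the surviving, reachable axons have been recruited.

Geometry limits f. A straight axon at angle θ to a slice of thickness t crosses it within t/tan θ. For 300 µm and 26°, that is roughly 600 µm, well short of an electrode 1 mm away. The positions of the nuclei do not fix θ, since axons can curve between them.

Cutting axons lowers f while leaving q roughly unchanged. It follows that the best plane is the one with the largest maximal current at a similar single-fiber current, which gives this procedure.

1. Halve pilot brains at the midline. Mount one half flat and the other on a ramp, and cut both at 300 µm.
2. Choose trial slopes. In zebra finches, the starting point is about 26°, with the medial face on the ramp and the dorsal edge downhill. Even that value is weakly supported, and Bengalese finches need their own, so inspect the tract and try several angles.
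3. Take the slice with the most RA and incoming fibers. Stimulate about 1 mm dorsal to RA, holding cells at −70 mV with fast inhibition blocked.
4. Obtain q from successful trials at intensities giving 25–75% failures. Accept I_max only when tripling the stimulus adds nothing.
5. Adopt the plane that maximizes I_max with q unchanged. Keep it fixed, since changes in f look like changes in N.
6. Divide each cell's I_max by the age-matched mean q, and cross-check against 1/mean(q/I_max), using within-cell ratios.

Because f can remain below one, the result is a lower bound.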